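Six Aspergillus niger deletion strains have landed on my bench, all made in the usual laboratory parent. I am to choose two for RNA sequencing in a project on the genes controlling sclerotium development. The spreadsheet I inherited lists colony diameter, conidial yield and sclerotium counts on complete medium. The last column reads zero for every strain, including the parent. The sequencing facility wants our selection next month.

Those zeros cannot guide my choice, because a defective strain and a competent one look alike on that medium. First I need the parent making sclerotia. I will spread 25–100 conidia of each strain onto malt extract agar containing 1% v/v Triton X-100 and count sclerotia per separate colony after six days at 30°C. The base has to change, as complete and minimal media stay unproductive even with detergent. I will shortlist mutants that grow adequately yet consistently differ from a responding parent across three runs, checking on day 14 for mere delay. The sequencing will then address Triton-induced development specifically.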